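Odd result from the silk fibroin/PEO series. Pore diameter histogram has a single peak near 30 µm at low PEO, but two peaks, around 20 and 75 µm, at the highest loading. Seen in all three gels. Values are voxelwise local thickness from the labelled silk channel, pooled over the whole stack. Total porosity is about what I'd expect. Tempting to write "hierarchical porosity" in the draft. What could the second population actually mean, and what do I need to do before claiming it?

My best bet is that the 75 µm population comes from PEO-rich droplets that coalesced before the silk set, since higher loading gives more collisions. That would be a real second population, but it isn't necessarily hierarchical. Also, voxelwise thickness is volume weighted: one 75 µm sphere counts as much as about fifty 20 µm spheres, so a few voids can make a whole peak.

I'd check these in order, starting with the existing stacks:

1. Colour the thickness map by size and overlay it on the raw images, including side views. Rounded or lobed large pores scattered among small ones support coalescence. Confirm that thickness was calculated on the pore phase with the correct z spacing.
2. Look for faint walls inside the large pores. Thresholding can erase thin silk walls and merge neighbours while barely changing porosity. Vary the threshold by 10 to 20%, and use depth correction or local thresholding if the peak is unstable.
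3. See whether the 20 µm values lie inside large pores, around trapped silk droplets or aggregates. Local thickness treats these as walls, so even correctly segmented specks could create a false small peak. If present, reassign islands fully surrounded by pore in 3D to pore space in a copy of the mask, recompute, and check against manual wall-to-wall widths. Keep the original mask for porosity.
4. Plot the histogram by depth and lateral position. Separate coarse and fine zones suggest creaming or uneven mixing, which pooling hides. If the large pores always appear far from the objective, image from the opposite face. A real gradient stays with the gel, whereas attenuation follows imaging depth.
5. Check for very round, isolated voids left by bubbles, which viscous blends trap readily. If they are suspect, cast a degassed batch.
6. Count the pores behind each peak and report their volume fractions per gel, ideally across independent preparations.

To test coalescence directly, vary the delay between mixing and gelation. A longer wait should enlarge the coarse population.

I'd use "hierarchical" only if both sizes are interspersed, with small pores in the walls between large ones, and I'd show connectivity or tracer penetration before implying a transport benefit. Until then, if both peaks survive these checks, write "a bimodal, volume-weighted pore size distribution at the highest PEO loading", or "graded porosity" if the sizes separate by depth.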